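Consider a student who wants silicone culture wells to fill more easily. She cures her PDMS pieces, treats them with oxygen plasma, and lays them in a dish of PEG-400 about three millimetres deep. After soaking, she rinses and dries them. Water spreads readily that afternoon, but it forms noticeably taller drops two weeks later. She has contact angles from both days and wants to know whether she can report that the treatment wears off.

Readings like these arise because plasma makes the silicone surface polar, after which chains rearrange and small siloxanes migrate outward, gradually restoring water repellency. This is ordinary hydrophobic recovery.

Now, should those three millimetres of PEG worry us? They would if she had formed a plasma skin on the liquid and poured uncured silicone over it. Such a skin needs a layer only about 20–30 μm deep, probably so that its folds can stand on the bottom of the dish. Much past 50 μm, the transfer fails and the peeled face is plain silicone.

But notice the order of her steps. Her PDMS was already cured when it met the plasma, and the PEG was simply a bath used afterward. No floating film ever had to bear a load. The bath need only cover the pieces.

She can therefore make the usual comparison. She should summarise several spots per piece at each age, include untreated silicone as a reference, and report that wettability declined under her storage conditions.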